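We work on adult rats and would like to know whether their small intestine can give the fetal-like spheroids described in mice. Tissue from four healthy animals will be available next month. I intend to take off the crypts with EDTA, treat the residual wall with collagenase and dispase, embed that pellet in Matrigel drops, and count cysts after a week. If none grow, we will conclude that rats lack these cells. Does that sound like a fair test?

Your wall digest goes straight into gel without a chance to attach. Even in mice, that leaves the majority of animals without spheroids, so empty rat cultures would tell you little. Mouse cells establish far more dependably when they adhere to set Matrigel first. Nobody should assume the same benefit in rats, so divide every digest equally between your drops and this procedure:

1. Gel 150–200 µL Matrigel per well in a 24-well plate.
2. Apply washed cells in about 250 µL liquid EGF/Noggin/R-spondin (ENR) medium, with no gel in the suspension.
3. Leave them for sixty minutes at 37°C in 5% CO2.
4. Aspirate gently, then seal the attached cells under 100–150 µL Matrigel and let it solidify.

Give both formats ENR with 10 µM Y-27632 for two days, then basal medium, keeping spare wells in ENR in case rat requirements differ. Score each animal from about day six.

Passage any cysts to see whether they grow without mesenchyme or added factors, since ordinary organoids also balloon near mesenchyme. If both formats fail, report no growth under these conditions, which does not establish that the cells are absent.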